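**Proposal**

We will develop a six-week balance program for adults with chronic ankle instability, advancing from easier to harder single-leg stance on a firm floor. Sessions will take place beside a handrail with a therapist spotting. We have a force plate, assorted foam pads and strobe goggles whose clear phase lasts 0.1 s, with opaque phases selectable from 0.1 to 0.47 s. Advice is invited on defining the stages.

**Review**

Falls will be most readers' concern, and the rail and spotter address it adequately. Mine is that the obvious way to set stages uses a control that raises one possible stressor while lowering another. The net demand can then go up, stay put or drop.

Lengthening the opaque phase takes these goggles from 50% to 82.5% occlusion, but also from five flashes a second to fewer than two. Rapid flashing may itself disturb balance, although this is conjecture. Patients could be promoted to an equal or easier exercise, and their steadiness recorded as recovery.

The applicants should not use strobe level as a ladder. On firm ground, healthy adults sway little more beyond about 50% occlusion, and limited evidence suggests that this patient group may sway most at the faster end. I recommend holding one strobe setting throughout and progressing from firmer to softer foam, which does increase sway in order. Pilot the proposed stages in counterbalanced sequence, with eyes-open and eyes-closed references, and keep a stage only if it raises center-of-pressure velocity over the preceding one in these patients.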